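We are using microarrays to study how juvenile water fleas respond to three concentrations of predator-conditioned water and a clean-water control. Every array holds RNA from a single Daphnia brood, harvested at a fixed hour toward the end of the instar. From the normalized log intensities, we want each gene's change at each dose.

Write intensity as baseline + dose effect + b × molt phase + noise. Subtracting control means leaves the dose effect plus b × the mean phase difference. Fixing the hour does not fix phase, so that second term can dominate, and replication cannot shrink a systematic lag.

Phase must therefore be measured. The transcripts kkv and nvd1 climb toward molting, so their first principal component supplies a score. Group arrays into sub-stages by clustering and marker level, compare doses replicated within one, and fit `~ phase + dose`. Generality across clones is uncertain, so inspect your scores, which must overlap between doses.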